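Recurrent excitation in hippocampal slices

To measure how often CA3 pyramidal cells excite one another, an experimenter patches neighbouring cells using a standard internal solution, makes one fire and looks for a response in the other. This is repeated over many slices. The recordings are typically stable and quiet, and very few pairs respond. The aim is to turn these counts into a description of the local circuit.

The count may understate connectivity severalfold. Approaching pipettes leak ATP and GTP, which may silence synapses before recording begins, so clean traces prove little. Before blaming sparse wiring or cut axons, interleave standard and ATP/GTP-free solutions in separate, matched slices, watching for rundown. Compare connections per tested direction, with intervals clustered by animal. Separating 1% from 4% needs roughly 500 directions per solution. A higher nucleotide-free rate indicates masking. The mechanism is unproven and the effect may vary between preparations. Without this check, report only a detection rate and the solution used.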